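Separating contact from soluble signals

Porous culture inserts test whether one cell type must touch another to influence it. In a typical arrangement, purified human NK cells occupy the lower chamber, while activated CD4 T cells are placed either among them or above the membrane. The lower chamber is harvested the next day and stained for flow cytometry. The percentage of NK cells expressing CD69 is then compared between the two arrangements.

NK identity must be marked before the chambers are assembled. Incubate the purified cells in 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and distribute them. At harvest, analyse live, dye-positive singlets and verify CD56, retaining CD3-positive and CD4-dim events.

NK cells mingling with activated T cells can gain CD3 and stain faintly for CD4. A double-negative gate therefore removes genuine NK cells preferentially from the contact arm, probably making contact seem less important. Because this bias is inferred, check it by applying both gates to each arrangement.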